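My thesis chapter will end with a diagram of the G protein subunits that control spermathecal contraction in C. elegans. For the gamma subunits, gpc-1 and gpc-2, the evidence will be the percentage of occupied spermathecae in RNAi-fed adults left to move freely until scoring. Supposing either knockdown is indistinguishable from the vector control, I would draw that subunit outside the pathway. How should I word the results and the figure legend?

Film that knockdown before drawing it outside the pathway. Immobilize young adults, record one of their first three ovulations, and compare the share of failed transits with controls on identical mounts. Your present reasoning would wrongly exclude the beta subunit gpb-2, whose knockdown gives normal occupancy but fails roughly every second transit under immobilization. Present both assays, and specify "under immobilization" for a defect seen only in movies. If you must submit without filming, write "occupancy was not detectably increased in freely moving animals" and keep the subunit in the diagram with a question mark.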